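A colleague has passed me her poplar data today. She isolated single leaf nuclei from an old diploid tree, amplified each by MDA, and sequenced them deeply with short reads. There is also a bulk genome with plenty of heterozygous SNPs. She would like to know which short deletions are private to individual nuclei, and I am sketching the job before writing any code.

I'll phase breakpoints against SNPs, but bad clipping or mapping can make deletion reads pass for reference. Absolute purity could cost almost a third of genuine events. So I'll require two supporting reads, excuse one reference-like read on their haplotype, and accept no support opposite.

Each nucleus then needs its own cutoff. I'll fit T(c), candidates with support c over positions with c phaseable reads, as a constant plus a decaying exponential, both nonnegative. I'll cut where the exponential's share, summed upward, first falls below 10%, dropping nuclei without such a fit. Poplar may behave differently, so I'll compare germline deletion recovery with and without the excused read.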